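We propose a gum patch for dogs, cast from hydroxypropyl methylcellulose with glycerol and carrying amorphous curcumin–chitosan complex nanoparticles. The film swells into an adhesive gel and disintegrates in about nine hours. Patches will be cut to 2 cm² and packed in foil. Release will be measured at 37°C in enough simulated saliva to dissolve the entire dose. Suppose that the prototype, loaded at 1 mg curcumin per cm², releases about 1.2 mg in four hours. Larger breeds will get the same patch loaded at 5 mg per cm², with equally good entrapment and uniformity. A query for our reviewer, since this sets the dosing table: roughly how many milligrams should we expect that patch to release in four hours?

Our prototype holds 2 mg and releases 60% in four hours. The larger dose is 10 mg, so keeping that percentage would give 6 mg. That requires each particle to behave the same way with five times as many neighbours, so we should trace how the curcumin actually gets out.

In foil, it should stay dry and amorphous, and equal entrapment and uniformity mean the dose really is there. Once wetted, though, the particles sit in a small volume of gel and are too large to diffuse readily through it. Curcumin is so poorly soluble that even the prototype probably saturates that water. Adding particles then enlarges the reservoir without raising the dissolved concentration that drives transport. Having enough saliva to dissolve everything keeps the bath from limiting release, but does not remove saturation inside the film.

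Our film takes nine hours to disintegrate, so much of the curcumin spends the whole test in wet gel. Will the reservoir stay in its readily dissolving form that long? Amorphous particles generate concentrations above crystalline solubility, and a trapped supersaturated solution tends to precipitate. With more particles and the same polymer, that could start sooner and consume drug that would otherwise have escaped. Extra loading might then reduce the milligrams delivered.

The prototype alone cannot tell us whether we cross that threshold. It has been found experimentally that this combination tends to collapse to a few percent release at 5 mg/cm², and that faster-disintegrating starch films do much better. Neither result could be calculated from our specifications. Support is limited, and precipitation remains an inference, but a four-hour assay of the heavier patch would show the shortfall.

We should expect about 0.5 mg at most, less than the small-breed patch. Given that underdosing risk, we should keep it out of the dosing table and move the larger dose to a hydroxypropyl starch film, measuring its release before assigning a figure.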